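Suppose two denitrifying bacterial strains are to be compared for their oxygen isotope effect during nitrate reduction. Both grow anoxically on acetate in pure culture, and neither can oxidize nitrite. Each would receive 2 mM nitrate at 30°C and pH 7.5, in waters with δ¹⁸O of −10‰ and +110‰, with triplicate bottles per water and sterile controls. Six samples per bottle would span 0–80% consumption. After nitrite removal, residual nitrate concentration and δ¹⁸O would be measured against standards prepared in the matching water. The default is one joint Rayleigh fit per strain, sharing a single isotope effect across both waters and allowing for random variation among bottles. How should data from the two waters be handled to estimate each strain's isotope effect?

A shared isotope effect makes sense if the water's oxygen stays out of the residual nitrate, so I need to see whether it has a way in. With 120‰ between the waters, even 5% incorporation would separate the series by about 6‰ and distort the slopes.

Direct exchange between nitrate and water is negligible at pH 7.5 and 30°C, and the sterile controls cover it. Nitrite does exchange with water, so it could become strongly labelled, but that oxygen has to return to nitrate to matter. Neither strain oxidizes nitrite, the cultures are pure, and the bottles are anoxic. Reduction with acetate is also strongly downhill, so I have no credible return route.

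Could the label enter during measurement? Labelled nitrite would contaminate the nitrate signal, but it is removed first. Any water oxygen incorporated during conversion for analysis should affect the standards likewise, since they are prepared in the matching water.

Might the enriched water alter the enzyme's discrimination? At +110‰, ¹⁸O rises only from about 0.20% to 0.22% of the water's oxygen, far too little to change the physiology or solvent behaviour.

That leaves the fit itself. At 80% consumption, the logarithm of the remaining fraction reaches about −1.6, which gives good leverage, and 0.4 mM nitrate remains to measure. Samples from one bottle are correlated, but the model already allows for variation among bottles. I therefore expect both waters to estimate the same quantity, and splitting them would only leave each estimate with three bottles instead of six.

I'll keep the planned joint Rayleigh fit, with one isotope effect per strain shared across both waters and random variation among bottles.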